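Large T protein is used to keep mouse fibroblasts dividing indefinitely, partly by restraining p53, which halts growth after DNA damage. Such cells are often regarded as having no p53 function. Under severe, prolonged damage, however, they can induce its target genes and stop dividing, probably because strong signalling activates enough of the protein.

The general point is that an inhibitor can pass a coarse test, such as permitting growth, while leaving ample activity for another outcome. The following worked case applies this idea.

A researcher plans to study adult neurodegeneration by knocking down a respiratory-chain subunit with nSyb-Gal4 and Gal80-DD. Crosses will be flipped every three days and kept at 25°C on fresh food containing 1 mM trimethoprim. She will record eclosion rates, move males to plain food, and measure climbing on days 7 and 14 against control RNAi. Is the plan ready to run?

Gal80-DD stands to Gal4 as large T does to p53, and successful eclosion, like continued cell division, is only a coarse sign of restraint. A fly can complete development with injured neurons. Since the first climbing test comes a week later, she would assign any such injury to adulthood and overestimate the speed of degeneration.

The plan needs revision, because at 25°C the stabilized repressor is known to leave substantial nSyb-Gal4 activity. Both crosses should remain on 1 mM trimethoprim (0.29 g/L) at 18°C through pupation, which takes about three weeks. Newly eclosed adults then go to plain food at 25°C. She should add a day-1 climbing test, treating an immediate deficit as a sign of leak. She should also score mitochondrial defects in larvae and day-1 adults, since RNAi can do harm even when a reporter is undetectable.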